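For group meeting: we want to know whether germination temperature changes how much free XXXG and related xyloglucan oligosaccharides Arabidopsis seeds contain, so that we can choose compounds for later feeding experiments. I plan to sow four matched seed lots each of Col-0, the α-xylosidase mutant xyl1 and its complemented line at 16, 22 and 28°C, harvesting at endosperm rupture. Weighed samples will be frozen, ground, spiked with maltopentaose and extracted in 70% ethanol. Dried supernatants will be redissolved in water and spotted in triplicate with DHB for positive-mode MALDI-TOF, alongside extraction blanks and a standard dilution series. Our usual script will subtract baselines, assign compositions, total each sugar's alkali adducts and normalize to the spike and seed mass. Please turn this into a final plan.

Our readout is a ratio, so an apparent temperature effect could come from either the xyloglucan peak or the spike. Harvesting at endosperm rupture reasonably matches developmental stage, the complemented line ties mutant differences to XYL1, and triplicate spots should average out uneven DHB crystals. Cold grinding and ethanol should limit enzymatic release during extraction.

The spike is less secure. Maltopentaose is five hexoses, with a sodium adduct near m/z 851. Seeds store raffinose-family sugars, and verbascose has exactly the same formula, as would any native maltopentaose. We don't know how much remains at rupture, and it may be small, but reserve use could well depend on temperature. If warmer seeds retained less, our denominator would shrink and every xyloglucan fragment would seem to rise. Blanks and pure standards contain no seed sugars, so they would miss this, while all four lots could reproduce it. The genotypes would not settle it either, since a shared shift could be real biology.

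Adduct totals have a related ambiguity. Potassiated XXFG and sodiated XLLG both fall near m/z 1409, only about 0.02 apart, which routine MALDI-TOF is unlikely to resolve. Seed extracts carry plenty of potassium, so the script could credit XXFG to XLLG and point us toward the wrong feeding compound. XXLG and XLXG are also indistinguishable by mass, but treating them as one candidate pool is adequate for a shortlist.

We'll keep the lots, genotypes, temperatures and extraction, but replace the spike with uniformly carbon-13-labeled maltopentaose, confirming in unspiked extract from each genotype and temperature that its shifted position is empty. Before the script totals anything, we need to ask what shows that two peaks belong to one molecule. Here it is only a 16 Da spacing, which a sodiated sugar carrying an extra oxygen would also give. Nobody could tell from the masses whether that matters in this tissue. There is experimental evidence, though limited, that germinating xyl1 seeds can hold substantial oxidized xyloglucan oligosaccharides, for reasons still unknown. Counting m/z 1101 as potassiated XXXG could thus credit one compound with another's temperature response.

We'll drop the summation and measure the extracts by high-resolution LC-MS/MS in negative mode, where deprotonated ions also distinguish XXFG from XLLG. The quick check is to look for 1077.336 alongside XXXG at 1061.341 and fragment it to locate the oxygen. We'll carry pure XXXG through the workup to see whether handling creates that product. Every unmodified sugar and oxidized partner will be normalized separately to the labeled spike and seed mass, and shortlisted on its own response across lots.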